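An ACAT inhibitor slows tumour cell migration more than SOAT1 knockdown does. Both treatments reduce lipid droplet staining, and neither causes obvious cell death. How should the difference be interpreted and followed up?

The extra slowing is most likely off-target, although incomplete knockdown or inhibition of SOAT2, if expressed, could also explain it. Droplet staining cannot show equal inhibition because it also detects triglyceride.

The most decisive test is to treat SOAT1 knockout cells with the inhibitor. Any further slowing is independent of SOAT1. If knockout matches the drug and abolishes its effect, the knockdown was probably insufficient, which you can support by rescuing with wild-type versus catalytically inactive SOAT1.

Meanwhile, compare dose responses for migration and labelled oleate incorporation into cholesteryl esters, including an unrelated inhibitor such as nevanimibe. Slowing that appears only above doses that fully block esterification points to another target. Use single-cell tracking or a short transwell assay, since reduced proliferation can mimic slower migration without killing cells.

If your inhibitor is avasimibe, one candidate is glucosylceramide synthase, which it can suppress in activated T cells. Tumour cells may differ, so measure hexosylceramide and ceramide, and test whether the selective synthase inhibitor eliglustat also slows migration.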